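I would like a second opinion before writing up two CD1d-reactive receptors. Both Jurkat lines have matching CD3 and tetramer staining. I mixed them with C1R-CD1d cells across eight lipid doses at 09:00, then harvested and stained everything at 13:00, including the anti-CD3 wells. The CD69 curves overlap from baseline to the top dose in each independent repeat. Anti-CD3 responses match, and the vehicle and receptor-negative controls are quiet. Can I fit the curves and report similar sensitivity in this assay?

Yes, go ahead with the ordinary analysis. Matching CD69 can mislead after overnight coculture, because the marker approaches a plateau and gives a weaker receptor time to draw level. Your cells were together for only four hours, so overnight catch-up cannot explain the agreement. Your doses also cover the rising part of the curve, where a shift would show.

1. Gate on live, CD20-negative cells, and subtract each line's vehicle value from its CD69 intensity.
2. Fit intensity against log lipid concentration, separately for each line and repeat.
3. Pick one response level midway up the curves, and read off the dose each line needs to reach it.
4. Divide one dose by the other, keeping the same order throughout. Summarise the ratios across repeats with a confidence interval.
5. Show percentage positive and the controls alongside.

A ratio near one with a narrow interval supports your wording. State that the receptors have similar sensitivity for CD69 induction at four hours with this lipid. You need no further coculture to make that claim.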